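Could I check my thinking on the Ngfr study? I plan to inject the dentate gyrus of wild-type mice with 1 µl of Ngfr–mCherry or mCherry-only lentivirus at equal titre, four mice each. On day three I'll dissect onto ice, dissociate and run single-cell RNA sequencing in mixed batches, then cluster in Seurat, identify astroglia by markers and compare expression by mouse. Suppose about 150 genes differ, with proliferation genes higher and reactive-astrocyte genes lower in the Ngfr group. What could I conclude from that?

The first alternative I would consider is that the injection or the virus produced the signature, since a needle track and lentiviral particles both provoke astrocyte reactivity at three days. However, your controls receive the same surgery, volume, titre and fluorophore, so that response is shared. To explain the result, the two preparations would have to differ substantially in something like contaminant load. That is possible but unlikely if they were made together, and it should also show up as broad interferon or inflammatory differences in microglia. Dissociation stress is similarly shared, and cold handling, mixed batches and comparison by mouse leave little room for a technical difference to line up with treatment.

The more relevant question is which cells carry the change. Dentate astrocytes and radial glia-like stem cells share many markers, so higher proliferation genes could reflect more cycling progenitors within your astroglial cluster, a shift within astrocytes, or both. A modest number of cycling cells could do this. That would still be an effect of Ngfr, but it affects the wording. Subclustering will help, and mCherry reads will suggest whether the change is concentrated in transduced cells, bearing in mind that some will lack detectable reads.

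You could reasonably conclude that Ngfr overexpression, relative to a matched control vector, shifts dentate astroglia towards a more proliferative and less reactive transcriptional state at three days, in the setting of a recent injection. Your design supports attributing that to Ngfr. It does not yet show that mature astrocytes divide, that new neurons result, or that endogenous Ngfr normally does this. I would follow with EdU labelling alongside mCherry and astroglial markers, then a later time point with DCX and NeuN.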